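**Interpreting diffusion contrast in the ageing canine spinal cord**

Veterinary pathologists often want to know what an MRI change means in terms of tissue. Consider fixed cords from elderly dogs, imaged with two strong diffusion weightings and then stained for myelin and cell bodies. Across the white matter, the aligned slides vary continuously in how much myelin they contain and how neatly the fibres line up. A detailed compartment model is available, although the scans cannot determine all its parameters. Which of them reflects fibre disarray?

A model that cannot be fitted can still predict how the signal changes when one parameter moves. The task is to measure a clean pattern of change to compare with those predictions.

Begin by tabulating each stain's area fraction and structure tensor dispersion, and examine how they covary. Describe every shell by two rotational invariants, the spherical mean (l=0) and anisotropy (l=2).

The decisive choice comes next. Centre all the stain metrics and enter them in a single regression, Y = Xβ, whose intercept is the baseline signal. If untidy regions are also short of myelin, a regression on disarray alone absorbs that shortage. Since either trait weakens anisotropy, their signatures differ chiefly by a modest displacement of the mean. Density provides that displacement, and the analysis can firmly blame expanded extra-axonal space. Measure disarray on the myelin stain, because the cell stain is an unreliable proxy.

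Multiply each metric's coefficients by its 0.1th to 99.9th percentile range to obtain Δy, and estimate the covariance C by resampling voxels with replacement.

To build the predictions, draw roughly 20,000 parameter sets from priors plausible for fixed cord. Nudge each parameter, offsetting any fraction against another so that the total remains one. Learn how the mean μ and covariance Σ of the signal derivative depend on baseline signal. At your baseline, evaluate Δy ~ N(aμ, a²Σ + C), integrate over change size a in both directions, and scale the candidates' scores to sum to one.

Some candidate must win, so plot its prediction against the measurement and compute the chi-squared distance. Genuine dispersion spares the mean in all shells, and a pattern that nothing fits remains unexplained.

The approach has had little validation, and cord may behave differently from brain. Repeat it with individual metrics to see whether overlap changes your answer. Simultaneous parameter changes and unstained features, such as unmyelinated axons, remain beyond its reach.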